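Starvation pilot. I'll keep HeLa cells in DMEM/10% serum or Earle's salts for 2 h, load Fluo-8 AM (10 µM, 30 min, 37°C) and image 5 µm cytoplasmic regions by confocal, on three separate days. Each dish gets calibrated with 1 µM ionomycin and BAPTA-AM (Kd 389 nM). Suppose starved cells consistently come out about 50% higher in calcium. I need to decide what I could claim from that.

Fluo-8 is a single-wavelength indicator, so its brightness depends on the amount of dye as well as on calcium. Fed and starved cells could easily differ in uptake, ester cleavage, leakage or thickness, which would make raw intensities hard to compare. Here, though, each dish supplies its own maximum with ionomycin and minimum with BAPTA, and calcium is calculated as 389 nM × (F − Fmin)/(Fmax − F). Anything that scales the dye signal multiplies all three readings and cancels.

Could a change in the dye's affinity survive that correction? It could, but the Kd would have to fall by about a third in starved cells alone. Fluo dyes are only modestly sensitive to pH near normal cytosolic values, and two hours in Earle's salts, a physiological saline, is unlikely to change the cytosol enough. An error in the assumed Kd that both groups share shifts the absolute concentrations and leaves their ratio intact.

I can therefore claim that HeLa cells starved for 2 h in Earle's salts have about 50% higher free cytoplasmic calcium than cells in complete medium. As a rough illustration, that would be a move from 100 to 150 nM, comfortably within the dye's range. I'll average regions within each dish, treat the three days as paired replicates, and report the fold change with its spread, describing the nanomolar values as estimates based on the stated Kd.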